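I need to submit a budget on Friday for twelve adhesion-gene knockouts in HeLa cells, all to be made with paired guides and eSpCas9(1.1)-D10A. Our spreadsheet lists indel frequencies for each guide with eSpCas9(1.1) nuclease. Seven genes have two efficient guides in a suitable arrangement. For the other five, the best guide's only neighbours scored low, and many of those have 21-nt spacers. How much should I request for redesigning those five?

Budget for pair testing first, because the spreadsheet cannot tell you how many genes need redesign. Poor nuclease guides, including 21-nt ones, can make excellent partners with the matching nickase.

For all twelve genes, transfect every opposite-strand, PAM-out combination within about 100 bp with eSpCas9(1.1)-D10A, in independent triplicates. Rank by (knockout fraction − background) / transfected fraction. Where every pair is weak, try ordinary or Sniper D10A before ordering new spacers. No general rescue rate is known, so list redesign as a contingency until those results arrive.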